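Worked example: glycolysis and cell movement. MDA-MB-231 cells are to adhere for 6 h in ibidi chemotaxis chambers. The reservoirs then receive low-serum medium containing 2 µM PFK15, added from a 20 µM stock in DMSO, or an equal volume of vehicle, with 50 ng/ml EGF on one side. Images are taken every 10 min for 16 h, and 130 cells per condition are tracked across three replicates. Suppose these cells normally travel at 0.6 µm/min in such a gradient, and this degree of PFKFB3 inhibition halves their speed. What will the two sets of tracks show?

At 0.6 µm/min, a control cell would cover 576 µm in 16 h, and a cell at half speed 288 µm. Those figures require the cells to tolerate the solvent, so the dilution needs checking.

Making 2 µM from a 20 µM stock is a tenfold dilution, leaving 10% DMSO in both conditions. That is about 1.4 M, against a normal medium osmolarity near 0.3 osmol/l, and 20 to 100 times the 0.1 to 0.5% usually tolerated. The observation channel offers no protection: it is tiny compared with the reservoirs, and DMSO diffuses across its roughly 1 mm width in minutes to tens of minutes. The initial osmotic shrinkage passes as DMSO enters the cells, but disruption of membranes, actin and adhesion continues throughout filming. Matching the vehicle cannot rescue the comparison, because nearly stationary controls have almost no speed left to halve.

Both sets of tracks will therefore most likely be short and clustered around their origins, with little or no bias towards EGF, and many cells will round up, detach or die over the following hours. The twofold difference will be obscured, which says nothing about the role of PFKFB3. The experiment needs a 2 mM stock diluted 1:1,000, with 0.1% DMSO as vehicle. Paths of roughly 580 and 290 µm would then be expected for cells followed throughout.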